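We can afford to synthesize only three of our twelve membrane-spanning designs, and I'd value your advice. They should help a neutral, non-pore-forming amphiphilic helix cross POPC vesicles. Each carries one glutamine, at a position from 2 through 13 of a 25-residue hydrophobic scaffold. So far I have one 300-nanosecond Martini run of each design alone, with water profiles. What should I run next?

Select mainly on how many lipid tail beads each helix removes from the bilayer center. Your water profiles will tend to flatter glutamines at intermediate depth. Those near position 13 may help more, because they loosen the core while leaving it dry.

1. Extend all runs to at least a microsecond, add replicas, and include the glutamine-free scaffold. Discard designs that slip out of the spanning orientation.
2. Take a slab 1.0 nm thick, centered on the midplane, and average its tail beads within 2.0 nm laterally of the helix. The drop from the scaffold's value is your main score.
3. In a centered slab 4.0 nm thick, average water beads within 2.5 nm, inspecting both leaflets. Use the rise over the scaffold to distinguish similar scores.
4. Compare gaps with replica scatter. If neighbors remain indistinguishable, take the deeper glutamine.
5. Before synthesis, calculate your peptide's transmembrane-minus-adsorbed free energy beside each finalist and the most hydrated design. Lower values indicate lower barriers.

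That last check matters because the supporting simulations are narrow and outcomes elsewhere have been mixed.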